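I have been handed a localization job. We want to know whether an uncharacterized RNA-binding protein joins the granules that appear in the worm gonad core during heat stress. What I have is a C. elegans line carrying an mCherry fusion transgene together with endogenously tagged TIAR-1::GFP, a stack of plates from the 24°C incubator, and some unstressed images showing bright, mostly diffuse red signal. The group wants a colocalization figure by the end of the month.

I cannot test recruitment unless there are granules to be recruited to, and these plates are unlikely to give me many. Growing the line at 24°C keeps the transgene expressed, but it nearly eliminates large heat-induced core granules. I could easily mistake diffuse red signal for a protein that stays out of them. Oocyte granules or an hsp-16.2 reporter would give me no warning, since both still respond after warm rearing.

So I need fresh animals, fed and kept at 20°C from hatching, with a thermometer beside the plates. I will not count on a night in the cooler incubator to reset the adults I already have.

Next I will check that the red signal survives at 20°C. If it silences, I will ask for a knock-in. The endogenous TIAR-1 tag should stay visible, and CGH-1 staining is my backup granule marker.

About two days after plating L1s, I will pick mid-L4s and give them another 18–20 hours at 20°C. Half will go on sealed, seeded plates into a 31°C water bath for three hours, while the rest stay at 20°C. I must book the microscope for the moment they come out, because the granules fade over about four hours.

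Pilot images of heated and unheated animals reared at 20°C will set my size cutoffs. Using the green channel, I will grade core granules as large, small or absent, ignoring perinuclear P granules and recording oocytes separately. I want large granules in roughly nine in ten heated worms and almost no controls before I assess red overlap. If only oocytes respond, I will check the temperature record and genotype before touching the heat dose.

The evidence for the rearing effect is narrow and says nothing about our protein. Heating a 24°C batch alongside will show me whether it holds in this line.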